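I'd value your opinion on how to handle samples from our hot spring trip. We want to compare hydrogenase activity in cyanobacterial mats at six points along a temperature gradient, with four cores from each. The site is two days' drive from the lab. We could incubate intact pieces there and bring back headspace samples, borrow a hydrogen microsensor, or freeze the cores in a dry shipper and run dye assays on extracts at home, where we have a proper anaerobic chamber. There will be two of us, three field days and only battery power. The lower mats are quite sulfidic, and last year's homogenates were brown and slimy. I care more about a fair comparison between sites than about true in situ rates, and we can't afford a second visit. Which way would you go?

I'd incubate intact pieces on site and bring back headspace samples, freezing part of every core as a backup. Brown, slimy extracts are likely to differ in recovery between sites, and sulfide reduces assay dyes directly, so the freezer route could produce a convincing but false gradient. Sulfide also interferes with many hydrogen microsensors, and profiling 24 cores is a lot for three days.

For a fair comparison, I'd measure potential hydrogen evolution with excess electron donor:

- Cut pieces to a fixed size, say 8 mm across and the top 3 mm, and rinse them in the same anoxic buffer.
- Use 12 to 20 mL crimp vials with 2 mL of 100 mM phosphate at pH 7. Flush with nitrogen, then inject methyl viologen to 5 mM and dithionite to 10 mM. Carry the dithionite dry in sealed portions, and pack out the toxic viologen waste.
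- Incubate in darkness at one common temperature, perhaps 45 °C in an insulated water bath. Run a second piece at its home temperature if you can, since any single temperature favors some communities.
- Sample at about 0, 30, 60 and 120 minutes, replacing the gas withdrawn. Include a killed control and a reagent blank for each site.
- Store gas in glass vials with thick butyl stoppers, and fill standards in the field so they experience the same leakage.

Run two cores from every site on each of two days, so that day and site aren't confounded, and keep the third day spare. Collect at a consistent hour, and report rates per area and per ash-free dry mass.

This measures the whole community, so use the frozen material for hoxH transcripts if you need evidence of cyanobacterial involvement. A sulfide-tolerant microsensor would be the better choice only if depth distribution became the main question.

Above all, rehearse with any local mat, including storing the gas for a week before running the GC.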